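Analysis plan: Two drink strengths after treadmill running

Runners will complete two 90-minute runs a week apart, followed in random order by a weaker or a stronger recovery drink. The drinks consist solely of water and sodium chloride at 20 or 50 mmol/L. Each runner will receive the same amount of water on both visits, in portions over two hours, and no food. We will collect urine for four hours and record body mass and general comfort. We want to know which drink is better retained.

Retention will be calculated as (intake − urine)/intake. This measure can mislead when a drink delivers a heavy carbohydrate load, as concentrated milk does. Sugar left unabsorbed after exercise holds water in the bowel, and the resulting stool losses are wrongly credited to that drink. Our drinks contain no carbohydrate, and salt at these concentrations is readily absorbed. Water intake is also matched. The urine-based comparison is therefore appropriate, and stool collection and breath hydrogen testing are unnecessary.

For each visit, we will total the urine passed from the start of drinking to the final void at four hours. We will subtract each runner's retention on the weaker drink from their retention on the stronger one, and report the mean paired difference with its 95% confidence interval. Individual differences will be plotted alongside it.

Runners will rest in the same room conditions on both visits, so sweat and respiratory losses should be similar. Nude body mass change will serve as a check on the urine totals.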